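A legume biologist naturally assumes that a root nodule with a pink center houses symbiotic bacteria. Chickpeas treated with cytokinin, a plant hormone, can nevertheless make uninfected imitations that turn pink too. The pigment is unidentified, and stained sections are needed to tell them apart. We remind histology users of this because new conditions can bring unfamiliar objects under a familiar label.

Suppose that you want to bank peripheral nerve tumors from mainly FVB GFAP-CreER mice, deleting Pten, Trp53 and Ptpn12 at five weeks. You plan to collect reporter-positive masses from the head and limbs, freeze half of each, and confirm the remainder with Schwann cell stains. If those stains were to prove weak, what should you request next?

Your collection rule infers identity from a single label, and so admits anything else that shares it. The reporter is your pink center, and a nonglial tumor would be the imitation. Pushing the staining harder could leave you banking it as a poorly differentiated nerve tumor.

One GFAP-CreER line recombines in a small proportion of skin endothelium. This suffices for angiosarcoma in nearly all triple-deletion mice, even though Pten/Trp53 deletion leaves the skin free of vascular lesions.

Ask us for histology, CD31 and PROX1 on the masses. A malignant, CD31-positive, PROX1-negative tumor supports angiosarcoma, and PCR should confirm the recombined alleles. Also send head, extremity and perianal skin from reporter mice induced on your schedule, plus uninduced controls. We will co-stain for CD31 and work through the vessels for the rare labeled cells that a glial panel cannot identify.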